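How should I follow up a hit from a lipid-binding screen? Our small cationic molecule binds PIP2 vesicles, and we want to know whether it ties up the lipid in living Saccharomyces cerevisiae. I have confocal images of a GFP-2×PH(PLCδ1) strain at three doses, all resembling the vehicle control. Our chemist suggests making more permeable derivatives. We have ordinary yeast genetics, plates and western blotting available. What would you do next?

Lower the cells' PIP2 before blaming uptake. At normal levels, the probe can remain on the membrane despite an active binder, probably because it outcompetes the compound.

1. Introduce galactose-inducible mammalian PI3K p110α, which turns PIP2 into PIP3. Its strength is the crucial choice. Use the myristoylated form for imaging and the soluble form, harmless alone, for growth. The CAAX form depletes too much to leave room for an effect. Include kinase-dead controls, and avoid kanMX if you use aminoglycosides.

2. Grow reporter strains in raffinose, then add 2% galactose for five hours, with and without compound. Adjust induction if active enzyme alone does not give intermediate labeling.

3. Count over 100 cells in all four groups in each of at least three experiments, setting final numbers from a pilot in the sensitized strain. Calculate drop = percentage labeled untreated − percentage labeled treated. Sequestration predicts a larger drop with active enzyme.

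4. Tally membrane-associated spots separately. They suggest reorganization, but can also appear with a phosphatidylserine probe, so they do not establish specificity.

5. Spot serial dilutions on glucose and galactose plates containing a tolerated dose. Look for stronger inhibition with soluble p110α than with kinase-dead enzyme, then repeat with PLC1 overexpression against empty vector. Calcofluor white or Congo red should show no such interaction, arguing against general wall stress. Compare strains within one medium, since galactose itself can alter drug toxicity.

6. For indirect support, check whether the compound reduces TORC2-dependent Ypk1 T662 phosphorylation induced by two hours of 2 µM myriocin.

7. Measure total PIP2, because the other assays cannot separate sequestration from depletion.

The evidence comes from neomycin alone, so run it as a reference, at 5 mg/mL for imaging and 2–5 mg/mL on plates. Probe competition is inferred, and stronger or more permeant binders might work without sensitization.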